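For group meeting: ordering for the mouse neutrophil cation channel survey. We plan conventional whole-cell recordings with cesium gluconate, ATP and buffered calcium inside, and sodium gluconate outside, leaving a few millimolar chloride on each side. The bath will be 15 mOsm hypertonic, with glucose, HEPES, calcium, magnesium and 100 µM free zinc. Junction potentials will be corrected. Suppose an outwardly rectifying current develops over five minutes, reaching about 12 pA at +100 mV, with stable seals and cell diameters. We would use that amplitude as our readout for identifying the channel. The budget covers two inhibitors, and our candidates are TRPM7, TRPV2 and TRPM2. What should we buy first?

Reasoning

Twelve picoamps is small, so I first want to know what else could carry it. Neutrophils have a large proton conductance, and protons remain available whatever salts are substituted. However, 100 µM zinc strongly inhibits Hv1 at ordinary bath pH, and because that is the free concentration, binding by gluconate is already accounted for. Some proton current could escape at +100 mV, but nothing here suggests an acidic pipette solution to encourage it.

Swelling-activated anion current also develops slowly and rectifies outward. Would any planned control notice it? Stable seals argue against leak, zinc deals with protons, and junction correction fixes the voltage. Constant diameters show that the cells did not swell, which is different from showing that the channel stayed shut. None of these distinguishes cesium leaving from gluconate entering.

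Logic alone only leaves that possibility open. It is experimental evidence from neutrophils, though limited, that makes it likely: dialysis turns on this LRRC8A conductance in mildly hypertonic baths, even in shrinking cells, and gluconate carries it with about a sixth of chloride's permeability. Your 12 pA therefore probably includes substantial anion current, while every control looks perfect.

I would buy the anion channel blocker NPPB first and include it at 100 µM in the bath throughout. In pilot cells with and without it, let the current develop, then replace bath gluconate with chloride at matched free calcium, magnesium and zinc, correcting the junction potential. A rise in outward current exposes the anion pathway, and a rise despite NPPB means that block is incomplete. Because NPPB can also affect cation channels, check its effect in amphotericin perforated patch, where the anion current stays essentially absent.

Hold the second purchase until you see what remains. Only that residual current is a suitable readout for choosing among the TRP channels.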